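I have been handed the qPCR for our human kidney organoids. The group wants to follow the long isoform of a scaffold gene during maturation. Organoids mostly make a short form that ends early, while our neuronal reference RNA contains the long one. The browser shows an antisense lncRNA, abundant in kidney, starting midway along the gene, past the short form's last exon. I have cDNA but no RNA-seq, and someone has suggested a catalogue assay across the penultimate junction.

I should place my forward primer upstream of the lncRNA's promoter, in the scaffold gene's direction, and amplify a spliced junction absent from the short form. If the reverse sits in a host exon after the promoter, I will also know that transcription got through it.

My concern is that this promoter could work in both directions. A sense RNA starting there could splice its own unannotated exon onto the remaining host exons. The catalogue assay would call that the long isoform, and my maturation curve might simply follow the internal promoter. Even sequencing the amplicon would not warn me.

The precedent is mouse cardiac Trdn, which proves nothing about kidney. Without stranded reads, though, I will assume the distal exons are shared.

To test this, I will run both assays at equal input and compute Q = E^(neuronal Cq − organoid Cq), using each assay's per-cycle amplification factor E. A large distal excess would send me to 5′ RACE. If no internal sense RNA is made, the catalogue assay is usable. I will check for intermediate isoforms by long-range PCR.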